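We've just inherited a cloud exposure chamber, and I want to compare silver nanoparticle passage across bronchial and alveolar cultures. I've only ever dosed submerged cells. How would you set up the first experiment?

Start with a cell-free run, since uneven deposition or silver sticking to membranes can masquerade as a cell difference.

1. Nebulize fluorescein to check uniformity, typically using 200 µL with about 0.009% NaCl and ten minutes of settling.
2. Repeat with silver, measuring deposition and passage through coated blank inserts. Use 3 µm pores if your cells stay on top, otherwise 1 µm.
3. Grow Calu-3 and hAELVi to stable TEER, with matched time at air interface. Measure surface liquid depth on unrinsed spares by confocal imaging, since a deeper layer dilutes particles and may delay early passage.
4. Expose triplicates together at roughly 0.1 and 1 µg/cm², with separate vehicle and silver nitrate runs. Immediately rinse undersides and change plates, because aerosol can bypass the cells.
5. Collect basal medium at 1, 4 and 24 hours, then apical washes and membranes separately for an ICP-MS mass balance. Check TEER and LDH on parallel inserts.

Basal silver may be dissolved, so confirm particle passage by single-particle ICP-MS on fresh, unacidified samples.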